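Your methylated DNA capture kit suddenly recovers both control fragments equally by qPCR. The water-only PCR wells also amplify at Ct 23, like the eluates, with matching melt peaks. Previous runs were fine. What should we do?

This looks like qPCR contamination, probably from earlier amplicons or control DNA. Matching melt peaks argue against primer dimers, and water at Ct 23 means you cannot judge the capture yet.

- Clean the bench and pipette exteriors with fresh 10% bleach, then water. Set up away from PCR products, using filter tips.
- Run water controls with fresh water, master mix and primers. To find the source, substitute each old reagent individually.
- Once blanks are negative or above about Ct 35, retest the saved eluates alongside input DNA.

If recovery is still equal, the eluates may be contaminated, so repeat the capture with fresh buffers and controls, checking the wash salt concentration. Should that fail, send us the lot number and the input, unbound and eluate Ct values.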